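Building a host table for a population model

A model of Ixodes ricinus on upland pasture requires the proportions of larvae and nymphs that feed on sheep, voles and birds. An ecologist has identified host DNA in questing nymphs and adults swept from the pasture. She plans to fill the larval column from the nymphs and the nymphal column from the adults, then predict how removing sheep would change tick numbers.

The adults have fed twice. Larval host DNA can survive both molts and rival nymphal DNA in detection frequency, so one host may represent either meal, and two may represent both. Her nymphal column would therefore look too much like her larval column. She should instead calculate (A − fL)/(1 − f), where A and L are a host's detection shares in adults and nymphs, assuming comparable cohorts and detectability. She should vary f, the larval fraction of adult detections, widely, exclude negative shares, and keep only predictions that hold throughout. Because carryover findings are mixed, she should check against nymphs collected from animals.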